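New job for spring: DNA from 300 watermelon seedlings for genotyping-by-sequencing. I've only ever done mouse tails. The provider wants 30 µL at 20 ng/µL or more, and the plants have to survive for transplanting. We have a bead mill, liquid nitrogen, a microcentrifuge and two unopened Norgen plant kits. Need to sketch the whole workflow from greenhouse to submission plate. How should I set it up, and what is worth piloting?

I'd bead mill young leaf and use the Norgen columns, after a pilot on spare seedlings. The target is 600 ng, which is realistic. Check kit sizes first: two 50-prep boxes cover only a third of the plants, and pilots and repeats bring the total to about 380 preps.

- Sow 15 to 20% extra, and give each plant an ID tied to its tube and final well.
- At two to three true leaves, take about 50 mg from a young leaf, sparing the growing point. Clean tools between plants, collect into cryo-rated tubes with two 3 mm steel beads, and freeze. Bank a second piece if possible.
- Mill frozen in chilled holders for two 30-second bursts at 25 to 30 Hz. Unlike tails, leaves won't digest, so fine powder is essential. Add lysis buffer before it thaws.
- Extract in batches of 12 to 24, including RNase. Lyse for ten minutes at about 25 °C instead of the kit's 65 °C. With this kit, watermelon tends to give more and cleaner DNA unheated, possibly because heat releases polysaccharides that hinder column binding. Elute in 50 µL, passing the eluate through twice.
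- Quantify everything by Qubit or PicoGreen, since NanoDrop overestimates plant DNA. Check a tenth on a gel.
- Normalize to about 25 ng/µL and plate 35 µL, using four plates with a differently placed blank in each. Seal firmly and ship as the provider specifies.

Run the pilot a month ahead on 12 preps, comparing 30, 50 and 80 mg of leaf. Confirm the lysis temperature by splitting ten more frozen powders equally between 25 and 65 °C. Look for at least 20 ng/µL, A260/A280 near 1.8, A260/A230 near 2.0, a tight high molecular weight band and plants that keep growing. Above all, try a restriction digest beside a no-enzyme control, because GBS depends on DNA that cuts. Send the provider a few samples if they'll check them.

If eluates are clean but dilute, combine two preps and concentrate them. If columns clog, use less leaf, then fall back on conventional CTAB, which is cheap but needs a fume hood. Before buying more columns, get a price for provider extraction too.

Keep the plants in their trays until their DNA passes, so resampling is easy.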